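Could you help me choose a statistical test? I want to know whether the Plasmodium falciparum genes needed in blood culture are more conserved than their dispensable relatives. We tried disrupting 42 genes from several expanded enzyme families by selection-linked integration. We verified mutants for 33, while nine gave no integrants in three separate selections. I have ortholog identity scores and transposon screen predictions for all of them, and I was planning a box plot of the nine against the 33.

Your groups need settling before any test, because you don't yet have an essential group. Something like a sixth of dispensable genes can fail to give integrants despite repeated selection, since construct and locus problems recur. That could explain about seven of your nine, so the plot might mostly compare hard and easy targets. The rate is poorly established, so check yours on genes known to be dispensable.

1. Relabel the nine "Undetermined (no integrants recovered)" and withhold them from both groups.
2. Move any with a verified, proliferating knockout in the literature to the dispensable group. Keep transposon predictions in their own column, as they can also call dispensable genes essential.
3. Make DiCre lines for the others, choosing without regard to conservation if you cannot do them all. Verify excision by PCR, and protein loss where possible, then track growth alongside mock-treated cultures for about four cycles.
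4. Admit a gene to the essential group only if proliferation stops. Slow growers count as dispensable.
5. Compare the confirmed groups with a rank-sum test, stating how many genes remain unresolved. If only one or two prove essential, show their scores and say that you cannot yet answer the question.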